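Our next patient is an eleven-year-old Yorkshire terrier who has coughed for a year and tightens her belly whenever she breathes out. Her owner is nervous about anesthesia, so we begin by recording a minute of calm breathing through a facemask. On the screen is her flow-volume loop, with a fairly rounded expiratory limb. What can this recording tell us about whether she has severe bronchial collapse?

Before you reassure anyone, put seconds on the horizontal axis. A dog with severe collapse may get most of her air out at once, probably by abdominal effort, and then dribble out the rest. The dribble takes a long time but adds hardly any volume, so her loop can stay rounded.

Take five to ten even breaths, check the baseline, and follow each until inspiration is properly under way. Draw a line at one quarter of peak expiratory flow. What fraction of expiratory time comes after she descends through that line?

Now graph the air she has left to exhale against time. Express the area underneath as a percentage of the rectangle formed by tidal volume and expiratory duration. Constant flow fills half the rectangle, while early emptying fills much less.

Be suspicious if her median fraction exceeds 0.14 or her median area is 31% or less, provided she isn't simply pausing or leaking air around the mask. Those cutoffs are provisional and need checking against blinded bronchoscopy in your own patients. A normal result would not clear her.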